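When two processes govern one signal, a blocker that touches both will make them look like a single process.

Plant physiologists apply streptomycin to halt protein synthesis in chloroplasts and thereby prevent repair of light damage. Clearance of the protective pigment zeaxanthin slows as well, although the enzyme responsible is made outside the chloroplast. The link seems indirect and remains unproven.

Students of cellular recycling block the disposal of labelled material and count the resulting specks. Prolonged treatment can alter the count even in recycling-deficient cells, perhaps through unrelated disturbances, so exposure is shortened at the price of incomplete inhibition. Neither drug can be assumed to do only its named job.

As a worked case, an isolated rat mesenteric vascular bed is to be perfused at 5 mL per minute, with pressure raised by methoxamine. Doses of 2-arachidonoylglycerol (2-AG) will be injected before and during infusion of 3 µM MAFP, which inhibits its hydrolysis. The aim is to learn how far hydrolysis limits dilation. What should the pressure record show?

Pressure reflects both the response to 2-AG and the background constriction, which corresponds to the unintended process in each example. In phenylephrine-contracted segments from this bed, MAFP above 30 nM is reported to cause relaxation unaccompanied by any added 2-AG. The observation is unexplained and poorly characterised, so its extension to perfusion is tentative. Pressure may drift down, mimicking stronger dilation, or fall so far that real enhancement cannot be seen.

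Such relaxation places a ceiling on the inhibitor. Here the exposure is best reduced through concentration, since covalent inhibition needs time to accumulate. Infuse 30 nM MAFP for 40 minutes, a treatment adequate to increase 2-AG relaxation in segments. In preliminary beds, compare MAFP alone with vehicle across the whole injection period, and reduce the concentration until pressure holds equally well in both.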